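A quick look at photocatalysts in DMSO-rich solvent suggests that deazaflavin is inherently sluggish. In fact, the solvent, chosen to dissolve its iridium competitors, is working against it. Illuminated deazaflavin oxidises DMSO and breaks down sooner as a result. In aqueous buffer it performs much better.

Similarly, the repair enzyme APE1 cuts ordinary baseless sites in DNA in its standard buffer, while sites bearing a peptide seem resistant. Lower the magnesium and the pH, and these too are slowly cut, for reasons still unknown.

In both cases, uniform conditions penalise the candidate that needs something else.

Exercise.

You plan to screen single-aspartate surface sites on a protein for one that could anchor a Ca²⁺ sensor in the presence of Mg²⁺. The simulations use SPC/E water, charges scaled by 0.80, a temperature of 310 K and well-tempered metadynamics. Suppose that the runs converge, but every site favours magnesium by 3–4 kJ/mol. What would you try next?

Solution. Every comparison imposes one value on two different ions. The scaling factor acts as the solvent or buffer did, and calcium happens to be the disadvantaged candidate. At 0.80 it binds even acetate too weakly, probably because it really retains more charge than magnesium does. The resulting bias is about the size of your whole margin, so rejecting these sites would be premature.

Calibrate the ions separately before screening more sites. Simulate acetate with Mg²⁺ at 0.80 and with Ca²⁺ at 0.85, scaling both partners and maintaining neutrality. Convert to standard binding free energies, and adjust if they miss the experimental ranges, roughly −7.3 to −3.4 kJ/mol for magnesium and −6.8 to −2.5 for calcium. Then repeat the screen. Since 0.85 is unvalidated for proteins, shortlist only sites whose calcium preference stands well clear of the acetate result.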